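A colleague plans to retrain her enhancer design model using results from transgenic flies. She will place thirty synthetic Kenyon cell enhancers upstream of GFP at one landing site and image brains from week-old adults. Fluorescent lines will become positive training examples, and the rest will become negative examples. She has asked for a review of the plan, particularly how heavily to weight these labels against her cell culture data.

Stain every dark line for Dachshund before it becomes a negative example. In these screens, lines without GFP can lack this Kenyon cell marker too, sometimes in most or all of the negatives, so GFP alone could give the model unsupported labels at any weighting. Process a working line and the landing-site stock in the same batch, and repeat any stain that leaves other Dachshund-expressing neurons unlabelled. Use a line as a negative only when its Kenyon cells look normal. Mark those lacking both signals as inconclusive and withhold them from training.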